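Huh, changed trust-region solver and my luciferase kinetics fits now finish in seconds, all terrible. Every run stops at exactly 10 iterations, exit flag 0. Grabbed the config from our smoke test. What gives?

The smoke test config almost certainly caps the optimizer at 10 iterations. Smoke tests only check that the code runs, so your fits are being cut off barely past their starting points. Real convergence wouldn't take the same number of steps from every start, and in MATLAB's lsqnonlin and fmincon, exit flag 0 means an iteration or evaluation limit was reached.

Look for MaxIterations, MaxIter, maxiter or similar and raise it to about 1,000. Raise any function evaluation limit too, to at least 1,000 times one more than the parameter count if you use finite differences. It's safest to rebuild from your old production config or the new solver's defaults, because the smoke test may also have loose tolerances, very few starts or a trimmed dataset. Optimizer tolerances around 1e-6 and a relative ODE tolerance of 1e-8 are sensible starting values.

Before launching the batch, run one fit from your old best parameters and one from a random start. The first should match or slightly beat the old objective, and the second should run past 10 iterations and finish with a convergence message. If it still stops at 10, print the options the solver actually receives, since a wrapper may be overriding yours.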